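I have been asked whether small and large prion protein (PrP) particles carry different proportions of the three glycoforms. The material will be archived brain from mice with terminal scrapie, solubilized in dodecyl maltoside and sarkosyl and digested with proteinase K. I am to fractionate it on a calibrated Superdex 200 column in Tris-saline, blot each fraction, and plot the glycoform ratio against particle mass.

The mass axis worries me more than the blots. When the eluent lacks detergent, some prions prepared this way stick to the column and come off around albumin, although most of their PrP outruns a 665 kDa marker in the centrifuge. I could end up comparing two sets of large multimers and calling one of them dimers.

I will layer the load and the late peak on 4–48% iodixanol, matching sample density to the top layer, and spin at 200,000 × g for 1 h at 4 °C beside 15–665 kDa standards. That gives me size bounds, subject to shape and density, although a scarce small species could escape notice. If we record light scattering, I also need a matched detergent-only injection, because micelles scatter near albumin too.

I expect mainly large particles from terminal brain, whereas material amplified in vitro can be mostly small oligomers. Still, sizes vary from lab to lab, so I must measure ours.

I will blot the gradient fractions and plot glycoform ratio against sedimentation position.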